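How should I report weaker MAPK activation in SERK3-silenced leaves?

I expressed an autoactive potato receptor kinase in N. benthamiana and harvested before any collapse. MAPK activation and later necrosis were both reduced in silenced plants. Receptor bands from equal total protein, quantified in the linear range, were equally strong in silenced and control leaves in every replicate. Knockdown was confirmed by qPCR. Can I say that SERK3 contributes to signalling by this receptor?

Yes, the ordinary interpretation holds. Knockdown becomes ambiguous when losing the co-receptor also lowers the amount of receptor, as happens with SOBIR1, because a shortage could then explain the weaker response. Your receptor bands are equally strong in both groups before collapse, so that explanation does not apply.

Compare MAPK activation and necrosis across your biological replicates as planned, and show the receptor blot and qPCR beside them. Report that full signalling depends on SERK3, or on any closely related SERKs that your silencing fragment also targets.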